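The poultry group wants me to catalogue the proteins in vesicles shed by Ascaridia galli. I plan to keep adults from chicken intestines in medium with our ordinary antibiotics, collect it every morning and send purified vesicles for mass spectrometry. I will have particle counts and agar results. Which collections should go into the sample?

Blank plates won't tell me whether mycoplasma are present, and purification would carry them into my sample. Each morning's collection therefore gets a dedicated mycoplasma test too.

If it's negative and the controls work, I'll keep our antibiotics and continue testing. If it's positive, I'll hold that collection back, confirm by PCR, and try fresh worms washed and cultured with ciprofloxacin, penicillin, streptomycin and amphotericin B. The slim evidence for that comes from Ascaris suum, so I'd have to retest in my species. I'll submit only material that passes both tests.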